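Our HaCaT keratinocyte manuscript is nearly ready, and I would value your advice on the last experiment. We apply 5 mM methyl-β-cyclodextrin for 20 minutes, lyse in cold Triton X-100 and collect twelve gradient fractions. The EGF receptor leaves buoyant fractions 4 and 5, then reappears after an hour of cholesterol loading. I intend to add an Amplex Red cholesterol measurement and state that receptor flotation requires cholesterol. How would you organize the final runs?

I would build them around a broader lipid analysis. At a dose like yours, a receptor can stop floating as phosphatidylcholine and sphingolipids decline, although bulk cholesterol reads normal. Loading may bring it back by substituting for those lipids, and Amplex Red would miss their loss. Not every lab sees this, so it needs testing in your HaCaT cultures.

1. Seed matched lipid and gradient plates for four arms: vehicle, treatment, treatment plus loading, and treatment plus an hour without added cholesterol. Do at least three independent runs.
2. Rinse and disrupt the cells from the lipid plates, keeping Triton out. Spin away nuclei, then pellet membranes at 100,000 × g for 60 minutes.
3. Run your cholesterol assay and a protein assay. Probe for total receptor and flotillin to separate movement from disappearance.
4. Give most care to measuring phosphatidylcholine and sphingolipids in chloroform and methanol extracts of all four arms. Use thin-layer plates with standards, keeping densitometry linear, or use mass spectrometry.
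5. Work out 1 − treated/vehicle for each lipid from its amount per milligram of protein. Composition percentages alone distort the losses because the total shrinks too.
6. Fractionate at the present dose whatever Amplex Red shows, remembering that bulk readings can conceal a plasma membrane loss. For receptor and flotillin, divide the signal in fractions 4 and 5 by that in all twelve.
7. Inspect the loaded arm for cholesterol above control or other lipids still below it. Either raises the possibility of compensation.

Then choose your sentence. A selective cholesterol drop, with cholesterol and flotation both restored to baseline, supports your proposed claim. If other lipids drop, write, "Receptor flotation was cyclodextrin-sensitive and restored by cholesterol loading." To establish the requirement, suppress cholesterol synthesis, verify the decrease and see whether the receptor shifts again.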